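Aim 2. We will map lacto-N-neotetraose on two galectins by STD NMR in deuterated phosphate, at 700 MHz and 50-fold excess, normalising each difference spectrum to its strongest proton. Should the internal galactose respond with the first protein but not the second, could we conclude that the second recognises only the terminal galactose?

Review. This inference rests on an absent response. When a response needs something beyond the event of interest, real events go uncounted. T cells can recognise normal cells yet make almost no TNFα, probably because cytokine production needs stronger stimulation than granule release does.

Here the added need is a narrow resonance. Binding can broaden the internal galactose until its STD disappears, probably through free–bound exchange, so you could report a switch that never happened.

Please overlay each off-resonance spectrum on the free sugar's, at matched buffer, field and temperature, before normalising. Severe, selective broadening with protein would indicate probable involvement. For that galectin, replace percentages with a qualitative account of broadening and STD. Reserve "no contact detected" for residues that stay sharp and lack STD.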